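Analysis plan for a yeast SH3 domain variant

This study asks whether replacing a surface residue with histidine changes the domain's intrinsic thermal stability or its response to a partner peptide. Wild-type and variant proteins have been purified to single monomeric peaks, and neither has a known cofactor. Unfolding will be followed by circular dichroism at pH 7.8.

The usual first choice would be to melt both stocks as purified and subtract their midpoints. However, surface histidines can help capture trace zinc, so stabilization by metal could be mistaken for an intrinsic effect of the substitution. The frequency and size of this error are not established, and we will measure it directly.

Half of each stock will remain untreated. The other halves, the buffer and the peptide will each receive one hour of gentle mixing with buffer-equilibrated Chelex at 50 mg/mL. After resin removal, solutions will be stored in metal-free plastic and checked for pH and concentration. Both sets will be melted in triplicate, with and without peptide, under identical settings.

The primary outcome will be Tm(treated variant) − Tm(treated wild type). Peptide shifts will also come from treated samples. Wherever treatment lowers Tm beyond replicate scatter, we will attribute the drop to metal only if 1 mM EDTA mimics it, retreatment adds nothing, and one equivalent of the suspected metal raises Tm again.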